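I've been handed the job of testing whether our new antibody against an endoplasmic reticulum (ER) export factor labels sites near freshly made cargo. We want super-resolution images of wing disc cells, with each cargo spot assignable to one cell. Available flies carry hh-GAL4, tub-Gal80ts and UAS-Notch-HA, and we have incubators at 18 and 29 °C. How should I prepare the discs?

I need an early state of the cargo, yet my habit is to pick an induction time for brightness. Those aims conflict. By the time an entire tissue is bright, its first responders have been producing for hours, and young molecules are mixed with old. The first detectable cells can come much sooner than the familiar waiting time suggests.

An overnight shift would give me crowded cells with Notch in endosomes as well as ER. I could mistake old cargo for new, and blame the antibody for lying far from it.

Two hours at 29 °C, which I'd have expected to leave the disc blank, already reveals Notch in isolated posterior cells. They probably escape repression early, though that is untested. The protein is then in ER puncta surrounding the nucleus.

I'll raise larvae at 18 °C, apply that pulse and fix straight away. I'll find cells in high-magnification stacks that include the nuclear level, confirm the puncta with Calnexin, and check that they are bright enough for our instrument. Siblings chased for an hour at 18 °C will give single cells with cargo in the Golgi for comparison.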